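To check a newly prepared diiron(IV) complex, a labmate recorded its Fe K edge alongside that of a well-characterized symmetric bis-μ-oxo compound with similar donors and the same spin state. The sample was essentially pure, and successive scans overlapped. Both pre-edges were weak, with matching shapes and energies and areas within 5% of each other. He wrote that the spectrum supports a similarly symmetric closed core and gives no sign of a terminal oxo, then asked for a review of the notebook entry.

His reading is sound. Area becomes ambiguous when a pre-edge is intense, because either a terminal oxo or unequal bridges can generate strong 3d–4p mixing. Choosing between those requires the iron separation and Mössbauer evidence on site equivalence. Here the feature is weak and matches the symmetric compound within the usual uncertainty of at least 10%, leaving no excess intensity for either structure to explain. He should keep the direct comparison, record the fitted areas with their errors, and report the spectrum as supporting a nearly symmetric closed core.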